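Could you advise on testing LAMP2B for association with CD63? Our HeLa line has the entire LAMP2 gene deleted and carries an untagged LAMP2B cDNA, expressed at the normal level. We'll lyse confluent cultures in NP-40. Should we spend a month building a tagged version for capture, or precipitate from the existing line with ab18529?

Forced associations from overexpression would be most people's concern, but your expression level is normal.

Using a tail antibody to single out one splice form does give me pause, since any other form that it catches contributes its own partners. In ordinary cells, ab18529 can collect substantial LAMP2A, probably by cross-reaction, and with it CD63 and Alix. That needs LAMP2A in the lysate. Your cells have lost the gene, and a LAMP2B cDNA cannot be spliced to make the other isoforms.

Use the existing line and ab18529. Lyse in 0.5% NP-40, wash in 0.15%, and include the usual IgG and input lanes. Blot for LAMP2B and CD63, and interpret the result as you would any co-immunoprecipitation.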